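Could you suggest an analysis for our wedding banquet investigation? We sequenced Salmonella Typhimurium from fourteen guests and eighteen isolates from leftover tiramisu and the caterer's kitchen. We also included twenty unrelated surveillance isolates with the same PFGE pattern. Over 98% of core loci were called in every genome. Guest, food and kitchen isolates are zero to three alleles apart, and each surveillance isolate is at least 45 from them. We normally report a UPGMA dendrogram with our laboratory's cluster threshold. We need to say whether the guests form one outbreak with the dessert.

Your normal report suits these data. I would be wary of it if an unrelated isolate were about as near to the banquet isolates as they are to one another. In that setting a threshold can admit an outsider, and UPGMA can join it before a true member that has accumulated extra changes. Membership then has to be read from clades, using neighbor joining with an outgroup.

Your closest surveillance isolate, however, is fifteen times farther away than the most distant banquet pair. With nearly complete profiles, missing calls cannot plausibly explain that separation, and the choice of algorithm is very unlikely to alter it.

Start by finishing your standard contamination and sample identity checks. Then export the distance matrix from your combined assembly-based and assembly-free calls, or from assembly-based calls if those are what you produce. Leave a locus out of a pairwise comparison whenever either isolate lacks it.

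Next, build the UPGMA dendrogram and mark your established Salmonella threshold. Keep the surveillance isolates in the figure so readers can see the long branch between them and the banquet group. State both the zero-to-three range and the minimum outside distance of 45 in the caption.

After that, run your routine whole-genome confirmation. Whole-genome MLST on the existing reads is sufficient, and you can cluster that by UPGMA as well. Check that the same isolates group together, and inspect the reads for any that move.

Finally, set the result beside the menu questionnaires, onset dates and ingredient records. The genomes connect the guests to the food and kitchen isolates, while the exposure evidence tells you whether tiramisu was the vehicle or one of several contaminated dishes.

Provided those checks agree, report all fourteen guests as a single outbreak linked to the caterer, with the surveillance isolates excluded.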